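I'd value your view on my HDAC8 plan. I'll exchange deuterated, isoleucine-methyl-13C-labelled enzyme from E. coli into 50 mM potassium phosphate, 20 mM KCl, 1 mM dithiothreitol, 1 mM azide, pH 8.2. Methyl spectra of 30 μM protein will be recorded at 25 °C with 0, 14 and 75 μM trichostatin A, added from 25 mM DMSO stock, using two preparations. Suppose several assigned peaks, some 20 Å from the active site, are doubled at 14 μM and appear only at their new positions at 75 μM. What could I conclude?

Let's start with what else goes into the tube with the inhibitor. From a 25 mM stock, we add 0.056% DMSO at 14 μM and 0.3% at 75 μM, or roughly 8 and 42 mM. DMSO could bind weakly in a pocket and nudge some methyl peaks. But weak binding would ordinarily be in fast exchange, giving one peak that drifts with dose. To explain our doubling, DMSO would need to form a long-lived complex that goes from about half occupied to essentially full over a fivefold concentration range, whereas simple binding would reach only about 85%. Meanwhile, 14 μM of a tight inhibitor in 30 μM enzyme predicts nearly equal free and bound peaks, and 75 μM predicts only bound ones. That is just what we see.

Now we can check the quieter ingredients. Potassium binds HDAC8 at structural sites, one far from the catalytic zinc, and dithiothreitol and azide can coordinate metals. However, their concentrations stay effectively constant, and a neutral inhibitor at 75 μM will not move the pH of 50 mM phosphate appreciably. The isotope labels are also the same throughout. Oxidation or zinc loss could create a second species, but would hardly track inhibitor stoichiometry in two preparations.

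Could the inhibitor be touching those distant methyls? A weak second site would fill mainly once the active site was saturated, yet our peaks respond while enzyme is still in excess. Direct ring-current effects from the active site are negligible at 20 Å.

So we can conclude that trichostatin A binds tightly, in slow exchange on the chemical shift timescale, and that binding changes the environment of methyls some 20 Å away. The natural reading is a structural change, or a shifted conformational equilibrium, transmitted from the active site. The shifts alone do not tell us how large that change is or whether it regulates activity.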